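A shrinking patch of fluorescence in a fly's nervous system looks like a tumour regressing. In larvae held back from pupation, however, dormant mutant stem cells can lose their lineage label, possibly because they transcribe less. Another stain shows the unlabelled cells still in place.

Likewise, cultured mouse inner ear exposed to high-dose cisplatin seems stripped of hair cells. Their marker, MYO7A, has faded, probably through inhibited protein production, but their bundles and nuclei remain. In both examples, a cell's state determines whether it gets counted.

**Practice problem**

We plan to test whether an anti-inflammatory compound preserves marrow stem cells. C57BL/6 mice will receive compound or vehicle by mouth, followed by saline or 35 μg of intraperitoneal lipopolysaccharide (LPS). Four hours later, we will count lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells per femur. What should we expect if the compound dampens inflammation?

Preservation is being judged through a label that the challenge could suppress. Whenever that happens, anything that protects the label seems to protect the cells.

| Part | Fly | Ear | Marrow |
|---|---|---|---|
| Disturbance | Dormancy | Cisplatin | LPS |
| Fading signal | Lineage label | MYO7A | CD201 |
| False reading | Regression | Death | Depletion |
| Independent identifier | Second stain | Structure | Conventional gate |

Expect low counts with LPS plus vehicle. If the compound maintains CD201, it will appear to rescue cells that were never lost.

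**What to do:** CD201 declines markedly four hours after LPS, although conventionally defined stem cells are no fewer. Count all four groups as live, single lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells, using beads. Evidence for this gate's stability is narrow and doesn't cover the compound, so overlay Sca-1 and c-Kit intensities across groups. Score CD201 separately against a fluorescence-minus-one control. If the compound raises the positive fraction while totals stay level, report that it preserves CD201 expression.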